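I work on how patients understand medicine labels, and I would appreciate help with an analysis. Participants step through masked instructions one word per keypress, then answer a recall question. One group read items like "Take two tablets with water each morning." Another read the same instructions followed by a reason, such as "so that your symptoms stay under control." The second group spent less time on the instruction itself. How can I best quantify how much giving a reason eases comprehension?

Those times cannot yet show easier comprehension, because adding a reason also lengthened the sentence. With a moving window, extra words can reduce the time spent on the preceding, identical words by something like 25%, even when people know they will be questioned and remember less.

Write a control ending for each instruction that matches the reason in word count and displayed length but explains nothing. Then randomize new readers among reasons, control endings and bare instructions, using the same trial count, fillers and questions.

Reasons versus control endings is the contrast that answers your question. Control endings versus bare instructions measures length itself, which is worth checking because the evidence for its size is limited and may not transfer to labels.

For each contrast, code the conditions −0.5 and +0.5, standardize trial, and fit `log(RT) ~ condition * trial + (1 | participant) + (1 | item)` on the instruction words. Express the condition coefficient b as 100 × (exp(b) − 1) percent. Confirm the result without the instruction's last word, and examine recall before recommending any wording.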